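A pinpoint X-ray beam gives a readable zinc spectrum only where a leaf holds enough zinc. Even the "background" spots chosen for comparison may therefore be enriched. They can match the hotspots while dilute tissue, possibly binding zinc differently, goes unmeasured.

Genome software can similarly drop a plasmid, a small independent DNA molecule, while piecing together bacterial sequence reads. It then appears in neither the finished sequences nor their connection graph, because both come from one clean-up process. In both examples, apparently separate witnesses have passed through a single filter.

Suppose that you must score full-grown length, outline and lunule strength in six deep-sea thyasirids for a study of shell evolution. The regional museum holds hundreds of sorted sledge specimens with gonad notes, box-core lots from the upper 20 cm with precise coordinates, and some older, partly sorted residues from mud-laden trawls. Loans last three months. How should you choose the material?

The well-documented lots invite cross-checking, but they too may be filtered alike.

| | Sources that agree | What both can miss | Outside check |
|---|---|---|---|
| Leaf | Hotspots, background | Dilute tissue | Bulk spectrum |
| Genome | Sequences, graph | A plasmid | Raw reads |
| Seabed | Sledges, cores | Large adults | Deep-digging trawls |

Large thyasirids possibly escape through burial, rarity or patchiness. Since small ones can be rounder, with weaker lunules, you might score youth as an evolutionary trait.

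Abundant small specimens, even mature ones, can't establish full-grown character states. Request the trawl residues along with the sorted lots, and tabulate sizes by gear. Connect large and small shells through prodissoconch size and sculpture, then plot proportions against length. Where shape is still changing, or a species lacks deep, large-volume samples, score its full-grown states as uncertain.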